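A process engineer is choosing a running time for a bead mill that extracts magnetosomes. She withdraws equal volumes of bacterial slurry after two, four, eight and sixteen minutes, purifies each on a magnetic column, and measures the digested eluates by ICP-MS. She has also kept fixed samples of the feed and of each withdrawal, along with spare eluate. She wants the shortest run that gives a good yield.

Count the intact cells at every time point, and calculate how much iron they could contribute before choosing a time. The column attracts crystals whether or not a cell surrounds them, and ICP-MS reports all the iron digested. Even repeated washing and a 60% sucrose cushion can leave whole cells behind.

Let the starting cells hold total iron T, with a share f in magnetite. If a fraction u stays unbroken and free magnetosomes are recovered with efficiency r, the desired product contributes r × T × f × (1 − u). The other iron from broken cells washes away.

Intact cells keep everything. If their recovery is k times that of free magnetosomes, they contribute k × r × T × u. Adding both terms and dividing by the first gives:

Measured iron / free magnetosome iron = 1 + k × u / [f × (1 − u)].

Because f may be only 0.25–0.45, each intact cell counts for roughly two to four broken ones at equal recovery. The excess is then about 25–45% at 90% lysis, but just 2–4% at 99%. A short run can therefore read highest while releasing least.

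To apply this, proceed as follows.

1. Count feed and milled samples with a permeant DNA stain. The ratio of remaining to starting cells is u.
2. Search many low-magnification electron microscopy fields of each eluate. Wherever cells remain, disrupt and purify again before accepting the iron as product, and count that treatment as part of the process.
3. Evaluate the ratio for k from 0 to 1 and f from 0.25 to 0.45, remembering that growth conditions shift f. Credit no advantage that falls within this range.
4. Thoroughly disrupt and rewash one aliquot, and only rewash another. Extra iron loss together with vanishing cells supports carryover.

That last check matters because the formula is a mass balance that has not been validated as a correction. Once lysis is nearly complete and the eluate is free of cells, iron is a reasonable measure of yield.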